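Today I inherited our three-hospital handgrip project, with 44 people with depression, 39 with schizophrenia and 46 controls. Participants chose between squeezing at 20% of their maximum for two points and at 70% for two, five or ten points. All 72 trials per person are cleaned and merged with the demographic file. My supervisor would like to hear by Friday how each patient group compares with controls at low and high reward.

My instinct is to let a mixed model absorb individual differences, but it may misrepresent anyone who chose hard all 72 times. Such people can be around three times as prevalent in patient groups, suggesting eagerness at two points and hiding the others' reluctance at ten. That doesn't happen everywhere, so I'll first tally them by diagnosis. Then I'll show identical models with them kept and removed. Removal itself pulls averages down, so if the answers differ, my supervisor needs both the inflexibility rates and the comparison among flexible choosers.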